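Multiply every charge by 0.8, I read, and simulated calcium can cling too weakly to acetate while magnesium behaves acceptably. Calcium probably keeps more of its charge when bound. Carry that shared factor into a protein, and it can invent a preference for magnesium.

Then there are fly nerves, which boost their output when muscle receptors are partly blocked. Some mutants lose this ability in the usual low-calcium bath but retain it at natural levels, for reasons unknown. Normal flies manage in both. Each time, a default is harder on one candidate than another, and the gap gets mistaken for a fixed trait.

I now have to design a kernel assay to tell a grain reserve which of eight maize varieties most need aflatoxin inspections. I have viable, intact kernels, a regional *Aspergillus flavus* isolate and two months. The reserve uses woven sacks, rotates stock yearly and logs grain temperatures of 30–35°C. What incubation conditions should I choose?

My varieties are the ions or fly strains, and the customary 31°C would be my default. If it flatters one variety, inspectors will neglect grain that needs watching. I can't give each its own setting, as with the ions. I need to span real conditions, as with the flies.

The analogies don't tell me which end is dangerous, but the little known about maize does. Kernels resistant at 31°C can be fully susceptible at 35°C, with the fungus still making abundant toxin. I'll therefore run both temperatures together, using 10 g per flask at 25% moisture for five days, with three replicates in each of two runs. Inspection priority will follow each variety's higher toxin mean.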